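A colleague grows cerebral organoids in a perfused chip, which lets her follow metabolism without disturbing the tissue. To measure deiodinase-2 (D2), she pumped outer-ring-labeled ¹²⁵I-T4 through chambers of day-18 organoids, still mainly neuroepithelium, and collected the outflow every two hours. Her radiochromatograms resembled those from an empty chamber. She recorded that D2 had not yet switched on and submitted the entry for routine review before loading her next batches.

The outflow cannot support that conclusion. Like medium in a dish, it contains only the T3 that leaves the tissue intact. Organoids this immature can have working D2 without releasing measurable product. Binding inside precursors, perhaps to μ-crystallin, is plausible but untested, and deiodinase-3 (D3) may also consume the hormone.

She should check the next batches by breaking the cells open, protecting the product and extracting the complete reaction. The amounts and times below need piloting.

1. Recover several pools per batch from the chips, all on day 18, and rinse them in cold PBS. Clean up the tracer on LH-20 the same day.
2. Disrupt the tissue by sonication on ice in 0.1 M phosphate, 1 mM EDTA and 0.25 M sucrose. Remove a portion for the protein assay before bringing dithiothreitol to 20 mM.
3. Prepare 200 µL reactions in this buffer, each containing 50–100 µg protein, 1–2 nM T4 and about 100,000 cpm tracer. Add 10 nM unlabeled T3 as a competitor for D3.
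4. Hold the tubes, including blanks without tissue, at 37°C for 1–3 hours.
5. Stop each with 400 µL cold methanol, spin, and dilute the supernatant in 20 mM ammonium acetate for radiochromatography.
6. Multiply the blank-corrected T3 fraction by twice the total pmol T4, which allows for label lost as iodide. Divide by mg protein and hours, then average each batch's pools.

A valid run is linear in time and protein, uses under 20% of the substrate, and yields similar amounts of labeled iodide and T3. Peaks of T2 or reverse T3 call for more unlabeled T3. Tracer conversion should fall with 100 nM unlabeled T4 and mostly persist with 1 mM propylthiouracil. Any rates she compares must share one T4 concentration.

A positive result would establish enzyme capacity, leaving production in living tissue unresolved. For now, her entry should say only that no T3 release was detected.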